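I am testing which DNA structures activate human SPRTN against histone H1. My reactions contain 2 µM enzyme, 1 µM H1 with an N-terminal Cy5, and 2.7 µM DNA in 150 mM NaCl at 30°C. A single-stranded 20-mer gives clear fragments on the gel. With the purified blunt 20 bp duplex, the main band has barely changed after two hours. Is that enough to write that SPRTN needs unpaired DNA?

No, because your dye is on the wrong end to tell. With short blunt duplexes, SPRTN mostly clips about 2 kDa from H1's C-terminus. The rest keeps your label and can merge with uncut H1, while the peptide is invisible.

Move the single Cy5 to a cysteine at the C-terminal tip and remove free dye. Repeat the time course on Tris-Tricine gels, keeping the front on and scanning before staining. A tiny product that grows above no-DNA and no-enzyme controls as the main band dims means that the duplex activates.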